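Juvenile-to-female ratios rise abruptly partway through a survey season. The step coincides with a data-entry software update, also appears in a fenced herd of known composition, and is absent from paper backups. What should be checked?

Check how the updated software stores and exports the age and sex classes. A step that appears in a known herd but not on paper is almost certainly a data-handling error. The quickest test is to enter a dummy group with a different count in every class, such as 11 females, 7 juveniles, 5 yearlings, 3 males and 2 unknowns, and follow it through the screen, database, export and calculated ratio, in both versions if possible.

Then compare a few fenced-herd records with their paper originals. The pattern should identify the fault:

1. If totals match but juveniles have gained, check category codes. Yearlings or unknowns may now map to juvenile, or a reordered list may have shifted the codes. Restore the mapping.

2. If whole classes have traded values, check column order in the form, export and analysis script. Read columns by name. If the dummy record passes, watch someone enter a real sheet, since staff may be following the old tab order.

3. If females and totals have both fallen, look for a renamed code being dropped by a filter or join, including any separate category for females with young.

4. If juveniles and totals have both risen, look for default values, counts carried over from the previous record, or duplicates created during syncing.

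5. If all counts match, inspect the formula. The denominator may have changed, or zero juveniles may now be stored as missing, which would exclude groups without young.

Preserve the raw database and audit log before correcting anything, and identify affected records by each device's software version, since devices may have updated on different days. Check also whether older records were altered when edited or migrated.

Recode only where the error is unambiguously reversible, and otherwise re-enter from paper. Keep paper recording going until the fenced herd comes out correctly and the step has disappeared, and reissue any ratios already circulated.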